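A dip in liquid nitrogen is meant to keep an enzyme safe. Yet it can destroy the activity of a yeast enzyme that breaks down catechol, for reasons unknown. Test only the frozen extract, and you could decide that a perfectly good gene doesn't encode that enzyme.

Now take the serum in cell culture medium, routinely heated to 56°C. Afterwards, less of the signalling protein Wnt3a is found bound to its serum carrier, probably because the carrier is damaged. In each case, a temperature treatment that nobody counts as part of the experiment helps decide its result.

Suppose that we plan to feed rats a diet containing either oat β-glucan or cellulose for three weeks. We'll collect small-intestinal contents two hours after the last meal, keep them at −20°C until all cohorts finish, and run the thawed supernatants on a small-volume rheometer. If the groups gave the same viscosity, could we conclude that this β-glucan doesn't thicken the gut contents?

Notice that we'd be judging fresh material from a stored version, and a fragile property can vanish while the bulk survives. Our freezer corresponds to the liquid nitrogen, and thickening to the enzyme's activity. In pig digesta, freezing and thawing can conceal virtually all of β-glucan's effect, probably by aggregating it. For rats that's a suspicion, but enough to make a match inconclusive. We might be dismissing a fibre that works.

With the serum you'd avoid heat, whereas in pig digesta heat brings the thickening out. So divide every supernatant, give half 10 minutes at 80°C in a sealed tube, mix, cool, and read both halves under identical conditions. Include the cellulose group, because controls can thicken too. If storage has masked an effect, a gap should open between the heated groups. To learn whether that gap exists before storage, measure a few samples fresh and unheated.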